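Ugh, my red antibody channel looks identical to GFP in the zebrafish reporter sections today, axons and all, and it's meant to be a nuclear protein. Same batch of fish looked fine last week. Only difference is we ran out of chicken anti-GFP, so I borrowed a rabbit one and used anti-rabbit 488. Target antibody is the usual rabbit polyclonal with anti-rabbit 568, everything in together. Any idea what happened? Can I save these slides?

Both primaries are rabbit, so both secondaries bound both, and the anti-GFP now shows up in red too. These slides can't give trustworthy colocalization, and stripping is unreliable, so keep them for GFP anatomy and stain spare sections.

Your options, best first, are:

1. Get chicken, goat or mouse anti-GFP and use cross-adsorbed secondaries.
2. Skip the anti-GFP and the 488 secondary and image native GFP, which often survives in PFA-fixed cryosections without heat retrieval.
3. Stain the target with its 568 secondary first, wash well, block with 5% normal rabbit serum, then add directly conjugated rabbit anti-GFP.

Include a section without the target primary, which should be blank in red. If you need the borrowed antibody meanwhile, stain the two separately on adjacent sections.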